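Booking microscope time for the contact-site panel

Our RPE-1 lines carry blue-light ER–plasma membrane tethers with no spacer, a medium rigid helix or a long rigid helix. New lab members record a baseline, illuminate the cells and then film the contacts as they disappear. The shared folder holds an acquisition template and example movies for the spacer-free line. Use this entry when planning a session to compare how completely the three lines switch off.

1. Expect longer helices to give earlier, bigger contacts that fade more slowly and finish higher. Reasoning from local partner concentration predicts the opposite persistence and will mislead you.
2. Lengthen the template for those lines, using non-activating light, because it may end before they level off. Find the duration with a pilot.
3. Match expression and illumination, since both alter contacts.
4. Fit contact area with A(t) = P + (A_peak − P)exp(−k_off·t). Leave the plateau P free, because fixing it at baseline hides incomplete recovery.
5. Confirm baseline before restimulating, or leftover contacts will carry over.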